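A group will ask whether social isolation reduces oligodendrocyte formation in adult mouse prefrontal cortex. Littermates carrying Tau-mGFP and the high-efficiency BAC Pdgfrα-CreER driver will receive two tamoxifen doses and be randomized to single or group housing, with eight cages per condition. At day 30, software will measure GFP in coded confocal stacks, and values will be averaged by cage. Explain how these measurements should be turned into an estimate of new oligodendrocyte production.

Model answer: Treating cagemates as independent is the familiar error, but averaging by cage already avoids it.

The analysis, however, converts a marker into a cell identity, and the marker is the product of two separately made alleles. Validation of either with some other partner doesn't establish what they label together. Where they label extra cells, software will quantify those just as faithfully.

The driver here is the Kang line, whose specificity with Rosa26-YFP does not carry over to Tau-mGFP. On the limited evidence available, GFP blankets the cortex at days 7 and 30, even when tamoxifen is cut to one dose. Neuronal recombination may be the reason, but has not been tested. Segmentation would find no separate cells, while total intensity would be dominated by apparently unrelated signal. A true reduction would shrink toward zero, and isolation might be declared harmless.

A valid estimate therefore requires changing the cross to the less efficient Rivers Pdgfrα-CreERT2 driver, and showing in a pilot that single cells can be resolved. Because it labels a subset of progenitors as well as their descendants, GFP alone is still insufficient. Sort cells into PDGFRα-positive progenitors, PDGFRα-negative cells without internodes, and myelinating cells with internodes. Compare these proportions only after checking that both housing groups have the same fraction of progenitors labeled. Confirm the result in Kang mice without Tau-mGFP, using about 24 days of EdU at 0.2 mg/mL in the water from day 7, with EdU-positive, CC1-positive density as the outcome.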